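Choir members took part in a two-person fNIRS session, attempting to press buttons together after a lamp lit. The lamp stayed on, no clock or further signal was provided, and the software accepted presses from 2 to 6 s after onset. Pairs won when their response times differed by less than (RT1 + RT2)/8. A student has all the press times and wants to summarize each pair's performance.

**Question 1. What is the usual summary, and when does it mislead?**

The usual summary is the win rate under this rule, which overstates coordination when players can react immediately. Fast reactions resemble each other even without cooperation. Such games call for smoothly narrowing the fast margins and warning that speed makes the task harder, with the formula and breakpoint withheld.

**Question 2. Does that problem arise here?**

It does not. Presses counted only after 2 s, and nothing signaled that moment, so the singers could not win by reacting at top speed. The adjustment, A = (exp(RT) − 1)/2.5, replaces RT in the margin only below 1.6 s and would alter no accepted trial. Its record across labs is also mixed, so anyone adopting it elsewhere should pilot racing against coordinating.

**Question 3. What should the student report?**

She should keep |RT1 − RT2| < (RT1 + RT2)/8 and report each pair's percentage of wins. As usual, she should show RT distributions and raw gaps, since later presses receive wider margins, and check that actual partners outperform singers who never played together.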